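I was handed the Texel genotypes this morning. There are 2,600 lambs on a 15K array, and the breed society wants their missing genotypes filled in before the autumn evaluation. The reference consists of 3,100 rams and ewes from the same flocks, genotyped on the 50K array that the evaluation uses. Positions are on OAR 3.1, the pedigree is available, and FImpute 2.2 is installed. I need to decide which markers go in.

This software and assembly make me think of chromosome 10. When imputing up to whole-genome sequence, FImpute can abandon a chromosome because a short stretch holds a great excess of sequence variants with hardly any array markers to tell the haplotypes apart. For that job I would count both per megabase beforehand and take out 70–74 Mb.

My reference, though, is the 50K array. It averages about twenty markers per megabase, and no sequence variants enter the run at all. The pile-up behind that failure cannot occur in these files, and cutting the interval would only throw away markers the evaluation expects.

So every marker that passes routine quality control goes in. I will check call rates for animals and markers, confirm that allele coding agrees between the arrays, and drop any lamb markers absent from the reference. Then I will resolve parent and offspring conflicts and run all the autosomes whole, with the pedigree. As usual, I will check accuracy by holding out some reference animals and masking them to 15K before sending the genotypes on.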